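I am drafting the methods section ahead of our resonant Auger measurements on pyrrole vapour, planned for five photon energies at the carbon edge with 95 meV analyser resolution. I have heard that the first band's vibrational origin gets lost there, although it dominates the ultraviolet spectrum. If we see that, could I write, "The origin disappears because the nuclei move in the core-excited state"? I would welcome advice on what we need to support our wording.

That sentence is too definite. Nuclear motion is the probable explanation for the changing band shape, but resonant work also involves faster electrons and often poorer resolution than ultraviolet work, so blurring may contribute.

You can establish whether the reshaping is real. Add a scan several eV below the resonance, leaving slits and pass energy untouched. Plot all six against binding energy from the calibrated photon energies, without sliding them into agreement. If the origin is missing from that extra scan too, look to resolution or counts. If it vanishes only on resonance, you can write: "The first band is reshaped on resonance and its origin cannot be identified, probably because nuclear motion in the core-excited state redistributes the vibrational intensity."

Let the same figure justify your calibration, since taking an excited peak for the origin would inflate every kinetic energy. Use the origin wherever its assignment survives. For the other spectra, start with the 9.2 eV peak of the second band, which changes far less. If it is measurable throughout and holds its position well enough, name it as your reference and quote an uncertainty covering its movement and the precision of that value.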